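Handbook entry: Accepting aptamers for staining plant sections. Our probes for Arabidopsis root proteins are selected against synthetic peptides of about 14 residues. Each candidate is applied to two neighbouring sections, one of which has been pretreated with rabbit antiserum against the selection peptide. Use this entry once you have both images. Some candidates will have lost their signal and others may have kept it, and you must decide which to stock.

Marking every candidate that still stains as off-target can throw away good probes. These peptides are long enough for two epitopes, and an antiserum may cover just one, however much you apply. List such candidates as unresolved and proceed as follows.

1. Bind antibodies from the blocking serum to protein A beads and wash. Use the same serum, because its coverage is what you are testing.
2. Incubate half with 3 µM peptide for one hour and half without, then wash three times. Leftover free peptide would compete for aptamer.
3. Add each candidate separately to both preparations at 1 µM for one hour. Include a successfully blocked candidate, which should find its site occupied.
4. Wash three times to remove unbound DNA. Elute with 0.15 M NaOH and add equimolar HCl so that the eluate can be amplified.
5. Measure replicates by real-time PCR against a standard curve, and divide copies with peptide by copies without. Enrichment, with the blocked control near background, indicates that antibody and aptamer bind simultaneously. There is no established cutoff.
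6. Pre-incubate 250 nM candidate with 12.5 µM recombinant target, and apply the whole mixture to roots. Staining should weaken. This step is essential because beads say nothing about the tissue signal.
7. Treat an aptamer against an unrelated protein identically. Its staining should persist, showing that the competitor does not bind DNA indiscriminately.
8. Use the candidate for a pull-down from root homogenate and blot with antibody, to confirm that it recognises the plant's own protein.
9. If staining patterns differ, compare them after heat-induced retrieval, since fixation can hide epitopes unevenly.

Stock candidates that pass, noting "consistent with an epitope left uncovered by antiserum". Failure despite good controls makes off-target binding likelier. Evidence on how often sera leave gaps is thin, so test each serum. Roots from a null mutant remain the better check for additional targets.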